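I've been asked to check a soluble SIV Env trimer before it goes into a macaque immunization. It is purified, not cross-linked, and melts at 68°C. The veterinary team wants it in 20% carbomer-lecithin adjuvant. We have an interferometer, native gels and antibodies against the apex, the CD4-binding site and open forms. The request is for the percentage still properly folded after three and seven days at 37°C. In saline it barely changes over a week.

Binding measured in adjuvant can depend more on the adjuvant than on the protein's thermostability. So I can't just shave a little off the saline figure. Unfixed HIV Env keeps about half its binding for a week in saponin complexes, but in carbomer-lecithin it can be undetectable within three days. Apex and CD4-binding-site signals go together, so I shouldn't count on surviving monomer epitopes either. Both requested samples could read as background.

That expectation rests on a few HIV trimers, so I'll pilot our actual mixture at 0, 2, 6, 12, 24, 48 and 72 hours, diluting late samples as little as practical. For the apex and receptor-site antibodies separately, retention is 100 × response at time t / untreated starting response, within the linear range. Their ratio would hide shared loss. I'll report open-form binding directly and run native gels, since the trimer can vanish without that signal ever rising.

If decay is too fast, I'll propose saponin or glutaraldehyde fixation and retest. This won't tell me whether the macaques will respond.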